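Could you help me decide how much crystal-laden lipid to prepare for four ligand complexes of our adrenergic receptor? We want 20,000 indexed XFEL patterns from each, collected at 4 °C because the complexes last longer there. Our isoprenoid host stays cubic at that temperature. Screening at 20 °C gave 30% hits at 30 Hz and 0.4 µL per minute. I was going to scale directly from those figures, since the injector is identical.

Direct scaling may overestimate your needs. Stiffened by cold, a cubic phase can extrude wider and clump under the pulses instead of breaking off. The beam then meets more crystals, sometimes doubling the hit rate. Multiple hits reduce the percentage indexed, but indexed frames still increase.

1. Prepare for the warm yield as a fallback, since the gain is thinly documented. Your mean crystals per shot is λ = −ln(0.70) = 0.36, giving single crystals in 25% of frames. That requires about 18 µL per complex, plus loading losses.

2. With the first complex, record the stream under X-rays at both temperatures. Average dozens of diameters and divide cold by warm to obtain r. Offline extrusion will understate it.

3. Estimate the usable fraction as y = rλ exp(−rλ). Should the width double, expect about 51% hits and y = 0.35.

4. Calculate volume as flow × 20,000/(1,800y), using your 1,800 frames per minute. That case needs about 13 µL per complex.

5. Substitute the indexed yield from a brief cold pilot before loading the other three.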